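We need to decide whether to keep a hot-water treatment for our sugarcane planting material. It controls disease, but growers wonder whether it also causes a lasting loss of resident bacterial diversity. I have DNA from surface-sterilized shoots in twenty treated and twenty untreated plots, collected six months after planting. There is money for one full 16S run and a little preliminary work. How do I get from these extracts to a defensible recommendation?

Spend the preliminary money on finding out how many reads will be bacterial. Standard primers may return almost entirely cane organelle sequences, leaving both groups too thinly sampled to reveal lost diversity.

1. Sequence a few extracts from each treatment using the chloroplast-discriminating V5–V7 primers 799F/1193R. Excise the bacterial band, avoiding the longer mitochondrial product. Some labs obtain nearly pure bacterial libraries this way, while others still get overwhelmingly host, so your shoots need their own test.

2. Classify the reads and calculate f = bacterial reads / total reads. Don't rely on the gel, where chloroplast and bacterial products look alike. If little host remains, go to step 6.

3. Otherwise, obtain your cultivar's small-subunit rRNA sequences for the organelles you found. Align them with the primers and diverse bacteria, including expected residents. Design blockers that fit cane exactly and bacteria poorly, with melting temperatures above the primers' and 3′ C3 spacers to stop extension. They may sit mid-amplicon. Target both organelles if both persist, or just mitochondria if chloroplasts are already excluded.

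4. Add the blockers to the first high-fidelity PCR, using about 25 ng of DNA and 0.2 µM of each primer in 25 µL. Treat a five- to tenfold excess over primer as a first guess, optimizing it with annealing temperature. Bead-clean, size-select and index.

5. Sequence about three extracts both ways, with a blank, and recalculate f. Compare the pairs at equal bacterial depth by weighted UniFrac and PERMANOVA, and look for taxa that disappear. Subtle bias could escape this check.

6. Find the bacterial depth D where rarefaction plateaus, and order at least D/f filtered reads per sample using your lowest f. If D were 10,000 and f were 0.2, you would need 50,000.

7. Process every plot identically, then estimate the diversity difference at equal bacterial depth. Weigh its confidence interval against the disease-control benefit when advising growers.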